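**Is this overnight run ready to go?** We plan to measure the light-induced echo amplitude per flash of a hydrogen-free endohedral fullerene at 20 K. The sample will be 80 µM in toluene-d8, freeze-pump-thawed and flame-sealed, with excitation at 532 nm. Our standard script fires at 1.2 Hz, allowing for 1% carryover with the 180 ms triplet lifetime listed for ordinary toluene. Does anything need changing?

**Best answer:** Oxygen leaking in overnight is the usual fear, but your flame seal takes care of that.

I would question the timing, which borrows a very slow decay from one medium for use in another. Rates of loss by separate routes add together. When a state has hardly any way to decay by itself, even a feeble route through its surroundings can be a large share of the total.

Your total is only 5.6 s⁻¹, and ordinary toluene can supply about 1 s⁻¹ of that, probably because C–H vibrations take up electronic energy more readily than C–D vibrations. If the lifetime becomes 240 ms, your script leaves 3% of the triplets alive at the next flash, three times your allowance, and their signal gets credited to that flash.

Deuterating the solvent alone can lengthen a triplet's life, even when the molecule contains no hydrogen. Plan on about a third longer, though the evidence for that size is thin, and start at 0.8 Hz or below. Record the echo against delay after the flash out to at least 1.2 s. Fit the slow absorptive tail separately from the early loss of polarization; it gives τ provided spin–lattice relaxation is much faster. Then set the rate no higher than 1/(4.6τ), and launch the run once halving it changes neither the signal per shot nor the lifetime.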